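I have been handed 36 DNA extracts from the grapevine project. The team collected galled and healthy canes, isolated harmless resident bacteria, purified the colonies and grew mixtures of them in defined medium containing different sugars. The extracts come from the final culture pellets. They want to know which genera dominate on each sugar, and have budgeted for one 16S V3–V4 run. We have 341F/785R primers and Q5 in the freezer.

Would chloroplast swamp these libraries? With DNA from gall tissue, I would expect it to. I would then end the reverse primer on a chloroplast mismatch, adding a terminal phosphorothioate bond or using Taq so that proofreading could not erase it. Results vary between labs, so that would need a pilot.

But these pellets grew from purified colonies in defined medium. They contain no plant DNA to suppress, and changing the primer could only cost me coverage. I will use standard 341F/785R with Q5, including our usual blank and mock community.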